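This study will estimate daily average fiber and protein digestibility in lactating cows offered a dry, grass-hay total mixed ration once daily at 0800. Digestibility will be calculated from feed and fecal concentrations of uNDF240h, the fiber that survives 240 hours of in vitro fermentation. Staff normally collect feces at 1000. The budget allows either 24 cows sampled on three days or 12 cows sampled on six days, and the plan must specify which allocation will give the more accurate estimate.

The natural first choice is more cows at 1000, but neither allocation removes the bias that hour can carry. Under this feeding routine, fecal uNDF240h can cycle daily, and grabs taken 0–4 hours after feeding can underestimate both digestibilities. We will therefore use 12 cows, spend the spare labor on sampling every 2 hours for 72 hours, and analyze each cow's 24-hour composites. If staffing permits only one daily visit, we will collect at 1600, about 8 hours after feeding, and report that timing as provisional for our herd.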